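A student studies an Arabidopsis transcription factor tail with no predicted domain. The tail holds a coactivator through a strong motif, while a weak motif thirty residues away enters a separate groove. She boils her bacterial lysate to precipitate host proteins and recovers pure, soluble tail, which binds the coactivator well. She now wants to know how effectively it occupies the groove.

**Why is good binding insufficient evidence?** The strong motif can bind even if boiling has permanently disturbed local structure that positions the weak one.

**What should she do?** She should purify the tail cold, without denaturants, then titrate both batches against coactivator carrying a groove-specific fluorescent probe. She should also measure overall affinity without washes.

**How should she interpret the results?** A competition constant near the overall dissociation constant indicates cooperation. A much larger gap after boiling suggests damage. Evidence for this effect is limited, so her own comparison should decide.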